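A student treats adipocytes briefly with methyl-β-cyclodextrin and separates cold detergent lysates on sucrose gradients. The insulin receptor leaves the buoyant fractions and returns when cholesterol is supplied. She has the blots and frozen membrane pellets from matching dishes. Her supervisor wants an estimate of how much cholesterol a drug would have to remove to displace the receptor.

**1. Can she get that threshold by assaying cholesterol in the pellets?**

No, because cholesterol loss has not been established as the cause. Mild cyclodextrin treatment can displace proteins while phosphatidylcholine and sphingolipids decline and bulk cholesterol holds steady. Supplied cholesterol may then rescue by compensating for the missing lipids.

**2. What should she measure first?**

She should quantify all three classes per milligram of protein in detergent-free membranes from vehicle, treated, add-back and time-matched recovery dishes, across at least three independent experiments. Each fractional loss is 1 − treated/vehicle. Laboratories disagree about which lipids fall, so she must check her own adipocytes.

**3. When can the drug estimate go ahead?**

Cholesterol loss is a supported cause if it alone falls and add-back returns both it and the receptor to baseline. If other lipids fall, she can report only a cyclodextrin-sensitive shift reversed by cholesterol loading. In either case, she should lower cholesterol independently, perhaps by inhibiting synthesis, and base any threshold on the losses and receptor shifts measured there.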